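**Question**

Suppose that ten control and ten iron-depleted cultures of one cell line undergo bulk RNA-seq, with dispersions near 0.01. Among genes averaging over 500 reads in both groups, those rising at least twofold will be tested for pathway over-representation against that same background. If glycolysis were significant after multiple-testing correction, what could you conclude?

**Model answer**

Groups that differ in abundance are being compared on a derived measure, so sheer quantity might masquerade as response. A lysosomal dye's total brightness in tumour spheroids, for instance, tracks the amount of living tissue although it is easily read as stress.

With replicates this similar, signal-to-noise scores grow with read count, and label-shuffling enrichment tests can flag sets carried by a few extreme genes. That requires a score that rewards precision. Fold change has no noise term in its denominator: a doubling is a doubling at 500 reads or 50,000, and each qualifying gene counts once.

The ordinary reading therefore holds. Report that, among well-expressed genes, glycolytic genes are over-represented in those rising at least twofold.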